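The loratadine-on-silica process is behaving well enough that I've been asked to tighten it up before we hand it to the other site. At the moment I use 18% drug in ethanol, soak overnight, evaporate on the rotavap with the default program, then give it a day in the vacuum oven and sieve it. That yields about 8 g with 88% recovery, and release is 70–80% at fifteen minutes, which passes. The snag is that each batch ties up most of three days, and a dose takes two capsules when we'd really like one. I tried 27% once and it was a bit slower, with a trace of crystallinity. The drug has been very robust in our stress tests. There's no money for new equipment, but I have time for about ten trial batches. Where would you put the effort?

I'd start with evaporation temperature, since 27% may not be past your loading limit. Your default program probably runs cool under vacuum, which can let drug crystallise before entering the pores. Hot solvent should keep it dissolved longer.

1. Use three batches to check this for loratadine, at 27% and then higher. Evaporate vented at atmospheric pressure, with ethanol boiling at 78 °C, applying vacuum only once no liquid is visible. Compare crystallinity, impurities and non-sink release with your earlier 27% batch.
2. Use two to shorten the soak to an hour and test warmer drying, around 50–60 °C for 4–6 hours, checking residual ethanol and crystallinity.
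3. If crystals persist, use one at 22–24%, adding concentrated solution in portions and drying between them.
4. Use one to try tamping or gentle slugging with a disintegrant, rechecking release. Try a larger shell first. A 10 mg dose needs only 56 mg of your powder, so filler may be the obstacle.
5. Keep three for confirmation, including humid storage, where higher loadings can recrystallise.

For the transfer, replace the default program with explicit temperature, pressure and rotation settings. Lowering the pressure gradually should also reduce powder losses.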